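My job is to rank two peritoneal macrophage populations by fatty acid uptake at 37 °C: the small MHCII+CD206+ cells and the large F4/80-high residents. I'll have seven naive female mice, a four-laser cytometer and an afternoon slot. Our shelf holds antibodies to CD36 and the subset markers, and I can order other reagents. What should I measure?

CD36 on ice is tempting, but it would make a headcount in one place stand for a rate. Headcounts depend on departures too. I remember that mice with sluggish macrophages can accumulate normal numbers in the abdomen, possibly because the cells are equally slow to leave.

Here the place is the plasma membrane, and receptor inside the cell goes uncounted. MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, so trafficking may explain a known reversal: the small cells stain less, yet take up more BODIPY C16. Brightness or size would have me pick the wrong winner. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts all favour the right one.

So I'll order BODIPY C16 and use it at 5 µM, with one million cells in 200 µl RPMI containing 0.5 mM BSA. After 20 minutes at 37 °C, I'll wash twice in cold BSA buffer, stain viability and subset markers, acquire immediately, and compare the populations within each mouse.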